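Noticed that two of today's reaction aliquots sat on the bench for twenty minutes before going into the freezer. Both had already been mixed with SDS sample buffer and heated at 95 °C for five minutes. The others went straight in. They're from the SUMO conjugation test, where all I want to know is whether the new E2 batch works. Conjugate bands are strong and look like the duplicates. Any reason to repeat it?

No, there's no reason to repeat it. The SDS and five minutes at 95 °C had already stopped the reaction and denatured the enzymes, including any SUMO protease that might have been present. The isopeptide bond between SUMO and its target is stable, and twenty minutes at room temperature in sample buffer is routine handling. Strong conjugate bands that match the duplicates answer your question: the new E2 batch works.

Note the delay in your notebook and go ahead with the batch. If it isn't already aliquoted, freeze it in single-use portions at −80 °C. Should you rerun these samples, warm them briefly and mix to redissolve any precipitated SDS before loading.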